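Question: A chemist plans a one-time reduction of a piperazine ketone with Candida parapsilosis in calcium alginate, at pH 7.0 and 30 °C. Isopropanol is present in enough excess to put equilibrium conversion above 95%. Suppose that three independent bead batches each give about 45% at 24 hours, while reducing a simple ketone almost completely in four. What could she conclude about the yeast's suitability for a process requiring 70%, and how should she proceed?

Model answer: An equilibrium limit is the natural first explanation, but the stated excess of isopropanol excludes it.

The three batches agree, yet they share one formulation, so their agreement says nothing about its influence. An immobilized catalyst works in an environment created partly by the reagent that solidifies its carrier. Any cost of that environment is easily concealed in a reaction with time to spare, and is felt in one without.

Here the solidifying reagent is calcium, and the simple ketone has time to spare. She could conclude that these calcium beads miss the target. To declare the yeast unsuitable would risk rejecting a workable process.

It is a particular property of this system that the gelling ion changes conversion. Fresh zinc beads can reduce sluggish ketones substantially further, even amine-bearing ones and even after half a day in zinc chloride. Zinc may assist the zinc-containing carbonyl reductase, and viability may matter little because that enzyme can regenerate its own NADH, but altered permeability is also possible. Zinc's poorer durability over many cycles is irrelevant to a one-time reaction.

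She should therefore try zinc, without assuming that it will reach 70%. She should form 1.5–2 mm beads in chilled 2% w/v zinc chloride, with a calcium set from the same slurry, cure for 12 hours, and wash three times in 50 mM Tris at pH 7.5. Both should be followed on the piperazine ketone for 24 hours at 0.3 g beads per mL, and suitability judged from the better conversion and its enantiomeric excess.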